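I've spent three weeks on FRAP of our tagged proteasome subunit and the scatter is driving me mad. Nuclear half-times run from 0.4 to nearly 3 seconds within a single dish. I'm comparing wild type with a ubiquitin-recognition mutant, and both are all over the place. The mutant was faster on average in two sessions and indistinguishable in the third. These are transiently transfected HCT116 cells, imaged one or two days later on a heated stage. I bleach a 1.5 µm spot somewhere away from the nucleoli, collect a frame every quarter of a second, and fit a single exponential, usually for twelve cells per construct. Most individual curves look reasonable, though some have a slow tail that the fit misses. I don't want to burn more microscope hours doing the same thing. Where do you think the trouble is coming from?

My best bet is variable expression. Excess subunit stays unassembled and diffuses quickly, so each cell has a different mix of free and proteasome-bound protein, which would also explain the tails.

Before booking more time, plot existing half-times against prebleach brightness at matched settings. Faster recovery in brighter cells points to overexpression. Check incorporation of both constructs on a native gel, since the mutant may simply assemble worse. Use dim cells at 48 hours or, failing that, low-expressing stable lines or knock-ins.

Your sampling adds scatter too, as 250 ms frames barely resolve a 0.4 second half-time. Crop to reach 50 ms or less, record for 30 seconds, and fit a diffusion model, since diffusion alone gives tails that one exponential misses. Then compare constructs using session means. For now, the difference is unproven.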